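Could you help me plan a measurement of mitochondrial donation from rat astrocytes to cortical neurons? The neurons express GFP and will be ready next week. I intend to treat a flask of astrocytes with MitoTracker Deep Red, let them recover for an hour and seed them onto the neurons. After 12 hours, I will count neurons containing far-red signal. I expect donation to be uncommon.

Cells loaded with MitoTracker go on releasing it long after the staining solution is gone. An hour into recovery, your astrocytes could still supply dye to every neuron in the dish, burying the occasional real donation. They need roughly a day on their own first.

On the day before seeding, give the attached astrocytes 100 nM dye for 20 minutes at 37°C. Follow with a thorough PBS rinse and five medium washes, then return them to the incubator in fresh medium for 24 hours. Pour this off, rinse, detach the cells and wash them twice by centrifugation before they meet the neurons.

Each time, let spare donors condition medium for 12 hours, filter it and apply it to separate neurons for another 12. These should look like neurons cultured with unstained astrocytes. The check matters because the day-long wait has support from only a few cell types.

Score discrete labeled organelles within confocal stacks. Since dye might also travel through direct contacts, back up your central result with a mitochondrially targeted fluorescent protein.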